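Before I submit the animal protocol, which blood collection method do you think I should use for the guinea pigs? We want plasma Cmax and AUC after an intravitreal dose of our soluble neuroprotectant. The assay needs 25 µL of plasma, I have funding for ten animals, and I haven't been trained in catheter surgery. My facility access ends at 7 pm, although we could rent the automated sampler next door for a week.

I'd take serial microsamples from the lateral saphenous or tarsal veins of conscious animals. Your assay needs only about 70 µL of blood per sample, and the automated sampler requires catheters, which are difficult to place and maintain in guinea pigs.

Warm and clip the leg, prick the vein with a 23 to 25 gauge needle, and collect into an EDTA capillary tube if that suits your assay. Alternate legs, have a second person hold the animal, and list ear veins as a backup. Nine samples total about 0.63 mL, well below the usual limit of 10% of blood volume, or roughly 2.8 mL for a 400 g animal. Arrange practice with your veterinary staff, and confirm that you reliably recover 25 µL of plasma.

Dose at about 8 am and sample before dosing and at 0.5, 1, 2, 4, 7, 10, 24 and 48 hours, extending if needed to cover about six expected vitreal half-lives. Run two animals first, then adjust the times for the other eight, dosing four per day so that you finish before 7 pm.

The main risk is a peak in the overnight gap. Transit from vitreous to blood can be nearly as slow as vitreal elimination itself, so even a soluble, rapidly cleared drug may peak at 10 to 24 hours. This varies by drug and may not hold in guinea pigs, so keep the early samples and check the timing in your pilot. If the pilot concentrations are still rising or flat at 10 hours, dose four animals in the morning and four at about 5 pm, leaving time for anaesthetic recovery. Sampling the evening group from 7 am, if access allows, covers 14 hours onward. Include a 24-hour sample in both groups to check comparability, and calculate Cmax and AUC from the composite curve.

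The sampler is the better choice only if you need complete individual overnight profiles and can obtain catheterized animals or an experienced surgeon. Even then, I'd first ask about one night of escorted access.

Write the pilot, optional evening dosing, flexible sampling windows and a terminal cardiac sample under anaesthesia with eye collection into the protocol now, so that none of them needs an amendment.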